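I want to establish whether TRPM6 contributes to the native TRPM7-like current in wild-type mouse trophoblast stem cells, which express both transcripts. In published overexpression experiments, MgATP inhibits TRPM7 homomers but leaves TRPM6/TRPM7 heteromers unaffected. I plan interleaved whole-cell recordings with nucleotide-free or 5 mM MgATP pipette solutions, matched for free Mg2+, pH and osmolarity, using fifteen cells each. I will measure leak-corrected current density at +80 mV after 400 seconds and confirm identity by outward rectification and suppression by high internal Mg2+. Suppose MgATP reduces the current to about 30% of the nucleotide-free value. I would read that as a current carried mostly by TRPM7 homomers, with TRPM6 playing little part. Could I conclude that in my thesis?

The proposed inference has two steps: that MgATP suppresses the native current, and that the suppressed portion belongs to channels lacking TRPM6.

The first step is well protected. Matching free Mg2+ separates the effect of the nucleotide from ordinary magnesium block, while matched pH and osmolarity remove two other regulators. Interleaving controls for drift, and fifteen cells per group should resolve a 70% reduction. Rectification and suppression by high Mg2+ identify the current as TRPM7-like, although both properties are shared by homomers and heteromers.

The assignment of subunits therefore rests entirely on MgATP sensitivity. If homomers were fully inhibited and heteromers untouched, 70% of the nucleotide-free current would be homomeric. But that calibration comes from overexpressed channels, whereas the measurement concerns native ones. Subunit ratio, phosphorylation, binding partners and membrane lipids may all differ between the two settings, and each could alter nucleotide sensitivity. A native tetramer containing one TRPM6 subunit need not behave like one assembled with TRPM6 in abundance.

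Suppose, then, that TRPM6 only weakens inhibition in these cells. A largely heteromeric population could fall to 30% at 5 mM MgATP, while pure homomers would have fallen to nearly zero. Alternatively, pure homomers might themselves fall to 30%, with TRPM6 doing nothing. These opposite explanations give the same result, and wild-type recordings contain no reference that separates them. More cells or more concentrations would describe the inhibition better without identifying the subunits.

Even if the overexpression result transferred perfectly, the remaining 30% could be entirely heteromeric. Since intact cells contain millimolar MgATP, that fraction might carry most of the physiological current, which would hardly be a small part for TRPM6.

The missing information is how the current behaves in these same cells without TRPM6. A change in amplitude or MgATP sensitivity would support a contribution, whereas little change in either would support the proposed reading.

The planned result would thus justify writing that the native TRPM7-like current is inhibited by MgATP, but not that TRPM6 plays little part. To settle that, repeat the two-solution comparison in verified TRPM6-knockout trophoblast stem cells alongside matched controls, checking that TRPM7 expression is unchanged.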